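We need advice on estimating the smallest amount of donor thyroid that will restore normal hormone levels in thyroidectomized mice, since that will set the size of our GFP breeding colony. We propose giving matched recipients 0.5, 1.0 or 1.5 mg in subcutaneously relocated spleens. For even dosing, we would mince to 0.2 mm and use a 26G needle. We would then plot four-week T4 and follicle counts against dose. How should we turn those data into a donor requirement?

Change the preparation before you estimate anything. Fine mincing plus a narrow needle can erase the graft, with 0.2 mm pieces disappearing within a month where 0.5–0.7 mm pieces through wider needles survive. You could get a flat curve and wrongly conclude that you need far more donors. The loss may reflect fragment size or delivery, so enlarge both the pieces and the bore.

1. Run a setup check, as labs obtain differing results. Deliver 1.5 mg of either 0.2 or 0.7 mm pieces through an identical 20G needle. Look for tissue in some mice on day one and count follicles in the others at four weeks. Immediate absence suggests a delivery or retention problem, and delayed loss confined to small pieces suggests size. If both do equally well, you may mince finely with that needle.
2. For the dose series, relocate the spleens a week early with their vessels intact.
3. Cut 0.7 mm pieces by default, and weigh each dose separately to keep dosing even.
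4. Suspend every dose in the same volume, within 75–100 µL, of 0.75% hyaluronic acid. Neither this carrier nor relocation is proven to help survival.
5. Inject with 20G and inspect for bleeding. Should it occur, try 0.5 mm pieces with 23G, and keep the preparation uniform across doses.
6. Measure T3 and T4 at four weeks, when the 1.5 mg group should be normal. Follicle numbers dip early and rise until around week eight, so your estimate will apply specifically to four weeks.
7. Confirm that hormones drop after splenectomy. Then section the spleens serially, counting intact follicles every 50–75 µm and recording necrosis.

Take the lowest dose that reliably gives normal, graft-dependent hormone levels, multiply it by the number of recipients, and divide by the usable thyroid mass per donor. Size your colony from that figure, obtained with 0.7 mm pieces and a 20G needle.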